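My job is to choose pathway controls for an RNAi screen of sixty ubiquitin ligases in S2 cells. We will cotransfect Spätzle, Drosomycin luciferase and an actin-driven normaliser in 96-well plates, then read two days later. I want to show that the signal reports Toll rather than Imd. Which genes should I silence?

I need a subtraction that takes away just one process. Shared parts make that difficult, and any collateral loss inflates the apparent role of whatever I meant to remove. Modellers meet this when they scramble a neural network's learned connections: performance collapses, probably because activity also becomes unstable, and learned wiring gets too much credit.

The textbook would send me to Relish to subtract Imd. But if my reporter also needs Relish to answer Toll, I would misread a good assay as Imd-driven.

That requirement has been reported in S2 cells, where both Relish and Dorsal can be necessary although upstream Imd components are not. The evidence is mixed, so I will test both in a pilot, without treating Relish as a negative control. MyD88 will be my blocking control, and Imd or Kenny the one that should spare induction, judged against induced and uninduced GFP dsRNA wells. Before trusting that sparing, I will confirm that the same dsRNA suppresses an Attacin A reporter after four hours of heat-killed E. coli.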